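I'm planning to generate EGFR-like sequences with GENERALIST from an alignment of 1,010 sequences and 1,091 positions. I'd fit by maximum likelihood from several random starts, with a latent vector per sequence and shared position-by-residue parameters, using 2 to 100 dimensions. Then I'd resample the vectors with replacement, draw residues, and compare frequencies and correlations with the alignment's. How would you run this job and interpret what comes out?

Your alignment is small for this model. Each latent dimension adds roughly 22,000 shared parameters, against 1.1 million observed residues, so at about 50 dimensions you have as many parameters as observations. Conservation and close homologues make the effective data much smaller still.

That makes memorisation a serious risk. With enough dimensions, maximum likelihood pushes each sequence's probabilities towards one for its own residues. Resampling the fitted vectors then amounts to picking a training sequence and copying it with a few changes. Frequencies and correlations will match beautifully, just as they would for a bootstrap of the alignment. Random restarts won't expose this, because every start can memorise.

I'd keep the sweep, sampling densely below about 30 dimensions and recording the stopping rule and any regularisation. For each fit, calculate every generated sequence's Hamming distance to its nearest training sequence and to the one that supplied its vector. Compare the nearest-neighbour distribution with that among natural sequences, excluding self-matches and treating gaps consistently. Include a bootstrap with matched random mutation as a baseline, and check against held-out sequences.

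Expect the statistics to improve with dimension while novelty collapses, with near-copies likely well before 100. Choose the dimension where generated sequences lie about as far from their nearest natural neighbour as natural ones do from each other, roughly in the tens or below, though the distances must decide. Good agreement there supports a useful generator. Near-perfect agreement at high dimension mostly shows recall, and neither establishes that the proteins function.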